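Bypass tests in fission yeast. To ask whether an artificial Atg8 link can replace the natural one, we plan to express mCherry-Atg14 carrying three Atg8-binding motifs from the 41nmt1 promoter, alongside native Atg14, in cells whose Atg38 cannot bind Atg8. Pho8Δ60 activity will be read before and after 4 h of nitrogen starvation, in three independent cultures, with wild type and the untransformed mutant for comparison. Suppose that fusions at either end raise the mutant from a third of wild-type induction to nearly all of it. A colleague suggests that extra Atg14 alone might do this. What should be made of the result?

I start with what Pho8Δ60 responds to: a cytosolic phosphatase precursor becomes active when delivered to the vacuole. An Atg14 fusion has no phosphatase activity, and the unstarved reading would expose a raised baseline. A starvation-dependent rise to nearly wild-type levels therefore means that bulk autophagy has recovered.

What would I see if the added motifs did nothing? I would have a mutant with extra tagged Atg14, and my colleague's explanation requires that alone to nearly triple induction. The 41nmt1 promoter is of medium strength and could well exceed native expression. But Atg14 works within a complex with Vps34, Vps15, Atg6 and Atg38, so surplus copies should mostly compete with native Atg14 for those partners. Even if Atg14 were somewhat limiting, any additional complexes would still lack the Atg8 contact that reinforces their accumulation at the assembly site. I would expect induction to stay near a third, or improve modestly.

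The motifs, by contrast, give that same complex precisely the contact it lost. Rescue with either orientation also argues against an accident of one fusion junction, although it does not control for dosage.

I would read the result as good evidence that an artificial Atg8 link can replace the natural one, and that the link need not sit on Atg38. Extra Atg14 is an unlikely explanation. The same construct with mutated motifs, expressed at a similar level, would answer my colleague directly, and I expect it would fail to rescue.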